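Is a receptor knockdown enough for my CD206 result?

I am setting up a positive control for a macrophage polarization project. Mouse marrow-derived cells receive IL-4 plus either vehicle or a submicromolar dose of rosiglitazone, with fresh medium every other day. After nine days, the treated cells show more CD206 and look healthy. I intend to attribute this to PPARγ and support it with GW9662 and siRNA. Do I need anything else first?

Your plan is appropriate. Long macrophage cultures need extra work when the additive is a metabolite that the cells can turn into a different signal. Kynurenine is an example, because its slow effect on CD206 probably comes from the quinolinate that macrophages make from it. In that situation, you would inhibit the converting enzyme and see whether the product restores the response before assigning a receptor.

You are adding rosiglitazone, a synthetic agonist that binds PPARγ directly in the form supplied. It needs no metabolic activation, so the nine-day culture gives you no reason to search for a downstream product.

Proceed with vehicle and rosiglitazone, each with and without GW9662. Separately, compare PPARγ siRNA with a nontargeting control, and confirm that the protein stays low through the treatment period. Hold IL-4 and solvent constant, monitor viability, and measure a target gene such as Fabp4. Compare each treated group with its own control, since reducing PPARγ activity may also lower baseline CD206. If both interventions remove the increase, attribute it to PPARγ.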